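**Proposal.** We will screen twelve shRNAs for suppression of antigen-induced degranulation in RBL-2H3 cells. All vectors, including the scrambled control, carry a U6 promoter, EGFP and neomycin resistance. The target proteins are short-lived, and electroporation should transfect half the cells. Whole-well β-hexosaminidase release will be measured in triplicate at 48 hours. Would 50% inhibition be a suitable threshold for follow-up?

**Review.** The threshold applies to an entire population, although the treatment reaches only a portion. Spared members supply a floor of normal activity, however completely the others are disabled. The mouse driver TgHoxa3-Cre illustrates the danger: it omits the back of one hindbrain segment that it is said to cover, so neurons there keep the targeted gene and the deletion appears less serious.

Your floor comes from untransfected cells. Even a hairpin that abolished secretion in every recipient would only just reach the cutoff. One that inhibited by 70% would score about 35% and be discarded. More replicates would only measure that diluted value more precisely.

Please enrich before fixing the threshold. G418 works fast enough in electroporated RBL-2H3 cells to fit your schedule, taking plasmid-positive cells from about half to nearly 90% in a day. The same hairpin should then score around 60%.

At least double the starting cells, allow 24 hours without drug, and expose all groups, scrambled included, to 0.6 mg/ml until 48 hours. Wash and assay equal viable numbers. Measure the live EGFP-positive fraction in a pilot, and multiply it by the smallest per-cell inhibition you care about to set the cutoff.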